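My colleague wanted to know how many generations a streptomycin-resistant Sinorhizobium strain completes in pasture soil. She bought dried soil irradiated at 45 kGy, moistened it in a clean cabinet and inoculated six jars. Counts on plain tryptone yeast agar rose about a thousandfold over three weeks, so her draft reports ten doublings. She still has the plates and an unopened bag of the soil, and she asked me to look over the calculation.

The arithmetic is right, but it assumes that every colony is Sinorhizobium. Drying increases radiation tolerance, and organisms such as Deinococcus can survive very high doses. Once moistened, a few survivors can multiply on dead biomass, however clean the cabinet. For now, her final count is an upper bound and does not establish that her strain grew.

She should patch colonies of every type onto streptomycin agar and weight the results by each type's abundance. She should also moisten leftover soil in replicate uninoculated jars, incubate them for the same three weeks and plate at intervals on both media, keeping plates at least a week. If this soil yields resistant colonies, identification needs strain-specific PCR instead.

Net doublings are log2(fN/N0), where f is the confirmed fraction, N the final total and N0 the day-zero inoculant count, both per gram of dry soil.

How often irradiation fails is poorly known. Blank controls and confirmed colonies would let her figure stand. If the controls grow, she should autoclave and retest the soil before repeating, since competitors may have held her strain back.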